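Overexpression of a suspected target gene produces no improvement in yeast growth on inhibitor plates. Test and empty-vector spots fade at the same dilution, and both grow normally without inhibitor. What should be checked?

Check first that the construct makes extra, functional protein, and then that the inhibitor dose could reveal a modest shift. Normal growth without inhibitor argues against a toxic construct, but it doesn't show that the gene is expressed.

Sequence the plasmid and confirm that the plates maintain selection and suit the promoter. A GAL promoter needs galactose without glucose, ideally after growth in raffinose and about four hours of induction before spotting. Compare protein with native levels by western blot, or use RT-qPCR if there is no antibody. If expression is weak, move to a 2-micron vector or stronger promoter. Remove any tag that might disturb function or targeting. Complementing a deletion or conditional mutant is the best evidence that the product works.

The quickest informative experiment is a twofold inhibitor series, from about one eighth to twice the current dose, with three independent transformants per plasmid. Overexpression may shift resistance only a few fold, which a single concentration easily misses. Match starting densities and photograph daily, because rescue can appear as larger colonies at the same final dilution. Include a known resistant strain if available. If spots fade at the same dilution as on untreated plates, extend the series upwards. Liquid growth curves with an IC50 will resolve smaller differences.

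If expression is good and the curves still overlap, the protein may need a partner, since one extra subunit won't make more of a complex. Coexpress the partners, or test the opposite direction: a heterozygous deletion or knockdown of a true target is often hypersensitive. If the candidate is mitochondrial and your strain has a working Hap1 respiratory regulator, as W303 does, also try Hap1-defective BY4741. Functional Hap1 can mask copper resistance from extra ferredoxin, perhaps by providing spare capacity, though this may not extend to other inhibitors.

If neither raising nor lowering dosage matters, the candidate becomes less likely, although the inhibitor could have several targets. At that point, select resistant mutants and sequence them, or screen a multicopy library. A pdr1Δ pdr3Δ background helps by reducing both efflux-related hits and the amount of compound needed.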